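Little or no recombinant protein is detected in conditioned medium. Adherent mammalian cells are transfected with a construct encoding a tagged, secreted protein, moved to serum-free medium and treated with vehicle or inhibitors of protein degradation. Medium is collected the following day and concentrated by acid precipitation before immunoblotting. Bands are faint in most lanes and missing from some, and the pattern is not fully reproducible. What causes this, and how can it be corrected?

The likeliest cause is erratic recovery during precipitation. Serum-free medium contains little protein, so pellets form inefficiently and are easily lost. Add sodium deoxycholate to 0.02% as a carrier, leave for 15 minutes, then add TCA to 10% and chill on ice for an hour. Spin at 15,000 g for 15 minutes at 4 °C, wash twice with cold acetone and dry only briefly, as overdried pellets dissolve poorly. If the sample buffer turns yellow, add Tris base until it is blue.

Toxicity comes next, because overnight serum withdrawal plus degradation inhibitors can kill cells and impair secretion. Long, high-dose MG132 can also lower transgene mRNA in some cells, even from a CMV promoter, reducing protein in both cells and medium. Begin collection 24 hours after transfection, use a reduced volume of Opti-MEM and limit treatment to 6 to 8 hours (1 to 10 µM for MG132). Splitting one transfected pool among treatments also removes differences in transfection.

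To distinguish these, blot cell lysates alongside the medium, and spike a known amount of tagged protein into unused medium before precipitation. A lost spike indicates poor recovery, while weak lysate bands suggest poor transfection or cell loss. If only inhibitor lysates are weak, check viability and compare transgene mRNA with vehicle by RT-qPCR, using DNase and controls without reverse transcriptase. Strong lysate bands with good spike recovery suggest retention or tag cleavage, so confirm that the tag lies downstream of the signal peptide and try an antibody against the protein itself.

If recovery remains poor, use anti-tag beads or a centrifugal concentrator. Always clear the medium of cells first, and blot it for tubulin to detect leakage.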